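A fragment of the scaffold protein AKAP9 can knock the native protein off the Golgi in cultured sensory neurons within a day. Over several days of filming it also reduces survival, possibly by piling up there. Dying neurons sprout nothing, so they get scored as specific failures of axon regrowth. What I take from this is that early proof of a tool's action says little about the cells' later health.

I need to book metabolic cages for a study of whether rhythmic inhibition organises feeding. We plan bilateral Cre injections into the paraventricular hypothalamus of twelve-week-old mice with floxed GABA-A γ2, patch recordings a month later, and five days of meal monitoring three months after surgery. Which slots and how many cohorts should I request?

My patch recordings correspond to the early Golgi check, and my meal records to the long film. Adult γ2 deletion can pass that first test and still kill the neurons by weeks eight to twelve, probably through overexcitation. A destroyed nucleus also flattens feeding, so I would credit a lesion to lost rhythmic signalling. Nor can I watch the deaths as one can in a dish, and my electrode will sample only survivors.

I'll request cages before surgery and at weeks four, eight and twelve, with a histology cohort for each postoperative slot. Those get cleaved caspase-3 staining and reporter-independent neuron counts, alongside Cre-injected wild types. For the rhythm question itself, I'll book another cohort in which adult Cre injection swaps γ2 for a constitutively expressed copy, and verify steady protein, persisting inhibition and survival through the last slot.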